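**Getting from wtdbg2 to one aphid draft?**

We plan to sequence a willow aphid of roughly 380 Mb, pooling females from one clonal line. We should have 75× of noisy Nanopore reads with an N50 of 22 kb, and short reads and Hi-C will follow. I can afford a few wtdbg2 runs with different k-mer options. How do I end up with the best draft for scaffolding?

**Best answer**

Pooling usually raises fears of too many haplotypes, but a single clone carries essentially the same two throughout.

Think instead about how you'll reduce several attempts to one. When each attempt uses a different shortcut to find matches in error-prone data, their omissions needn't coincide, and the second best may hold pieces that the best lacks.

Your shortcuts are the seeds. Ordinary and homopolymer-compressed k-mers can give different gene sets and different contig breaks, probably by finding different overlaps. Rank the runs by BUSCO percentage alone and you may blame your reads for gaps that they could have filled.

Make one run with `-x ont -p 0 -k 17` and another with `-x ont -p 19 -k 0`, adding `-L 15000` if enough coverage remains. Check which BUSCO genes are complete in each, and align the two. If the weaker contributes genes or joins, combining them can outdo both, so give quickmerge the more complete one as query, starting at `-ml 10000`. Assess all three at the same polishing stage. False joins raise N50 too, so also require better completeness, a size near 380 Mb and no appreciable rise in duplicates.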